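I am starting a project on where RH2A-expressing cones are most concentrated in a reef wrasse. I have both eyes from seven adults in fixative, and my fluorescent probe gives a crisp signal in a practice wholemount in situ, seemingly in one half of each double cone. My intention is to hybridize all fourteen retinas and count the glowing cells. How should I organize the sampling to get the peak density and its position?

Hybridize only one retina per fish, use it to learn which cones express RH2A, and take your densities from the fixed, unhybridized partner. Hybridization can give low counts and misplaced peaks, probably because processing strips away photoreceptors. The survivors may still label crisply, and neither extra sampling nor shrinkage correction brings the others back.

1. Mark the orientation of both retinas.

2. Compare fluorescence with brightfield throughout the hybridized retina. In intact patches, score which cone type labels and what fraction is positive. Confirm that virtually every double cone has exactly one positive member.

3. Mount the unhybridized retina photoreceptor side up. With an optical fractionator, tally double-cone pairs and single cones separately at about 200 systematic random sites. Aim for a coefficient of error below 0.1, and add finer sampling near peaks.

4. Divide pair counts by frame area in mm². With one positive member per pair, this is your RH2A density. Counting both members would double it.

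5. If only some pairs label, you could multiply pair density by the mean number of positive members per intact pair in the matching region. This extension is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

6. Smooth with a Gaussian kernel matched to the grid spacing, then read off the peak and its position.

7. Check that a square mosaic gives about two pairs per single cone. Divide labelled by morphological density in each region, since the evidence on losses is limited and there is no standard correction. With full expression, ratios below one suggest loss or failed labelling, though shrinkage can hide both. Examine any dips in brightfield.

Should RH2A prove confined to a local subset of identical-looking cones, map the label itself, confirm the pattern in several fish, and describe the densities as probable underestimates.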